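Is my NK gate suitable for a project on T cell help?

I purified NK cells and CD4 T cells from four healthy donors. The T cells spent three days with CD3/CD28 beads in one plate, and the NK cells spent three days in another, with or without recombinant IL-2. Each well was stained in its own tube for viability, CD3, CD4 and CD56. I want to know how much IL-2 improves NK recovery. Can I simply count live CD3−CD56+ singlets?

Yes, you can. That gate becomes unreliable when NK cells are cultured in direct contact with activated T cells, because they can pick up surface CD3 and stain dimly for CD4. Excluding those markers then discards real NK cells, and you would need a dye applied before mixing, or positive NK markers, to identify them.

Your two cell types grew in different plates and were stained separately, so that transfer had no opportunity to occur. Count live CD3−CD56+ singlets as usual, and compare wells with and without IL-2 within each donor.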